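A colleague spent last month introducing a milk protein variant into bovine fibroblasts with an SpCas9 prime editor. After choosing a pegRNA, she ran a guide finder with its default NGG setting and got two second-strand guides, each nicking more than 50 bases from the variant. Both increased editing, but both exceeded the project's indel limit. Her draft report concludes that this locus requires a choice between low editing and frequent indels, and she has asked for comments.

That conclusion would blame the locus for what may be a software setting. Both guides recognize unedited DNA, so they can nick while the pegRNA nick is still open. Guides specific to the edited allele, known as PE3b guides, largely avoid this, and her search excluded any that use the weaker NAG PAM.

She should rescan the variant sequence, on the strand opposite the pegRNA protospacer, for 20 bases followed by either NAG or NGG. A site qualifies if the variant alters its protospacer or creates its PAM, however close the two nicks are. New PAMs and changes within roughly ten bases of the PAM deserve priority. She can keep her current editor.

Support for NAG nicking is slender, and a single changed base may discriminate imperfectly, so she needs replicates with untreated and pegRNA-only controls. Of the guides that increase correct, indel-free editing and meet the limit, she should keep the one with the best correction-to-indel ratio. If none does, the report can recommend the pegRNA alone.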